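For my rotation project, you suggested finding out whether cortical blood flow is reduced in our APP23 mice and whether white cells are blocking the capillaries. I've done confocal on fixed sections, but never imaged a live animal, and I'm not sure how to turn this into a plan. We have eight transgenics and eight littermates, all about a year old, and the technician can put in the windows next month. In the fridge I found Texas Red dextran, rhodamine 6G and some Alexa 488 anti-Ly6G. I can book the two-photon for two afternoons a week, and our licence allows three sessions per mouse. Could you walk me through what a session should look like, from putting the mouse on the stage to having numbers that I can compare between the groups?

Use Texas Red dextran and rhodamine 6G. Leave out anti-Ly6G, which can release the stalls you're counting and shrink the flow deficit, possibly even at labelling doses. Evidence there is mixed, so if you need it to identify neutrophils, give it last in the final session and check flow before and after. Allow three weeks after surgery, and practise on a spare mouse.

Keep the mouse at 37°C on 1 to 1.5% isoflurane, matching breathing rates since it dilates vessels. Inject 50 µl of 2.5% dextran (70 kDa) and 100 µl of rhodamine (1 mg/ml) intravenously. Take five stacks, 200 µm deep in 1 µm steps, then line-scan 15 to 20 capillaries at about 1 kHz.

Score blind, calling a capillary stalled if its cell shadows stay still for five seconds. Rhodamine also labels platelets, so look for cell-sized plugs, or add Hoechst.

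Compare percentage stalled and red cell speed, one value per mouse. Four mice per afternoon, mixing genotypes, takes two weeks, leaving two sessions each spare.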